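Slowness and inability look alike until one has waited long enough. That is what I take from reading about rat brain slices, whose synapses become capable of weakening only hours after cutting. Aged slices get there later, so even carefully time-matched groups show a gap that largely closes as the day goes on.

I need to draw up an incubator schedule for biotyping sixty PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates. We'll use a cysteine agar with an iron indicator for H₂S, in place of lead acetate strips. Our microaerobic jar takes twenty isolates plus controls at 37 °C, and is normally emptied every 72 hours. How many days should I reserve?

Nine days is the easy answer, but it lets an equipment rota decide when a response counts as absent, and anything lagging would be scored as a failure. Slow producers would be my aged slices. Equal treatment wouldn't stop them being mislabelled biovar venerealis.

With strips, a 72-hour negative doesn't establish that biovar, since about a fifth of intermedius are still negative and most of those turn by day five. For iron agar I can only suspect a similar delay, and its sensitivity may differ too.

I'll provisionally reserve fifteen days, reading each batch at 72 hours and five days beside an uninoculated control. The whole first batch will also get L-cysteine transporter PCR, which should show whether five days is adequate on this agar. After that, every persistent negative gets the PCR, with 714 bp scored as intermedius and 310 bp as venerealis.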